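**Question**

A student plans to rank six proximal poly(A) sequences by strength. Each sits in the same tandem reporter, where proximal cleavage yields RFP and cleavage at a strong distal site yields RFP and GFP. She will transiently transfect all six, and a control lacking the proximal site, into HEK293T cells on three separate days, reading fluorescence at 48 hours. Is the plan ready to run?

**Model answer**

The plan measures RNA processing on DNA outside the genome, which can give a misleading picture of native genes. In particular, transient poly(A) reporters can, for unknown reasons, make different cell lines seem alike, hiding a gap that piggyBac integration restores.

That error requires a comparison between lines. Here every construct enters HEK293T cells, and only the site's sequence varies. Ranking site strengths within one line is a task for which transient transfection is adequate.

She should therefore go ahead. For each construct, she should take median log2(RFP/GFP) in RFP-positive cells and subtract that day's control value. With the three days as replicates, she can then order the sequences, the highest value marking the strongest proximal site.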